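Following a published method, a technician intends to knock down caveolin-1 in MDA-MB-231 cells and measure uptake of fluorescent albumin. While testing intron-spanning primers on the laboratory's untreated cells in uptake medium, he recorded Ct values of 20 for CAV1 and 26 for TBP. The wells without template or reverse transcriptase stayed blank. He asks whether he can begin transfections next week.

Question 1. When does borrowing a published cell line go wrong?

It fails when the target is barely transcribed, leaving nothing to silence. Control samples from unrelated RNA-seq studies that consistently fall below about one part per million warn of this.

Question 2. Does that concern apply here?

It does not. CAV1 appears six cycles ahead of TBP in his own stock, with clean controls, so the transcript is plentiful.

Question 3. What should he do next?

He should start next week, with the usual checks of protein depletion, independent siRNAs and rescue.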